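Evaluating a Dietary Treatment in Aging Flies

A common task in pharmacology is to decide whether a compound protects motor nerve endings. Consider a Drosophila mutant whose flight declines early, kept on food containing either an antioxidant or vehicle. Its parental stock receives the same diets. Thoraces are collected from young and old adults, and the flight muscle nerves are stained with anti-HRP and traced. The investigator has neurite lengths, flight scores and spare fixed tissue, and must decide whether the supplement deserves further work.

These lengths arise from antibody binding to the neuronal surface, so a branch contributes equally whether its synapses are intact or dismantled. Poorly flying mutants often keep or extend their branches as their junctions decay. A long arbor in a treated animal therefore cannot demonstrate protection.

Protection is better judged by what the boutons retain. Tissue from both ages is co-stained for HRP, Synapsin and dPak, and an identical volume of the same fiber is imaged. Boutons are located by HRP alone, which keeps depleted ones in the count. With cutoffs fixed from young controls, retention of each marker is 100 × positive boutons / all boutons.

The investigator first confirms that retention falls faster in the untreated mutant than in its parental stock, then tests whether the supplement lessens that fall through a treatment-by-age interaction. Flight provides a separate check on function.

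Length remains a descriptive measure that may shift either way with background or intervention. Support for the marker readout comes from small genetic samples, so a pilot should confirm it under the feeding conditions used.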